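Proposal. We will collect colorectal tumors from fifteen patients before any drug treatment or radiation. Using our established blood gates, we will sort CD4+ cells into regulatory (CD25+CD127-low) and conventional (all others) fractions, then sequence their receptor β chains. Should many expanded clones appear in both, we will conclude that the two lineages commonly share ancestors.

Review. Distortion by therapy, the usual objection, does not apply to untreated patients. My concern is that gates exported to a new tissue are the sole evidence of identity. Markers often extend to untested populations, which then lend their properties to the target. Beads for isolating mouse astrocytes also capture myelin-forming cells, probably through a shared antigen, and their transcripts get attributed to astrocytes. Your conventional fraction might similarly contain regulatory-like cells, whose clones would mimic sharing across lineages.

In breast tumors, CD25+CD127+ cells can resemble activated regulatory cells and inflate overlap in this way. Colorectal tumors need their own check. Collect these cells as a third fraction, and compare single-cell FOXP3, CCR8, LAYN and CTLA4 expression across all three. Then report, for each patient, how much sharing remains between the CD25-negative and CD25+CD127-low fractions.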